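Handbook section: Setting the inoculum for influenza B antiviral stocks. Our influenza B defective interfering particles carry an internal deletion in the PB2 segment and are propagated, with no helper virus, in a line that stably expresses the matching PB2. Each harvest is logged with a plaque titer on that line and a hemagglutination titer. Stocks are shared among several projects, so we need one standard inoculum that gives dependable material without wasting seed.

The plaque titer is measured on cells that already make PB2, so nothing in that assay requires the interfering segment. Hemagglutination does not require it either. When the inoculum is very dilute, most cells initially receive one particle, and any particle missing the segment can found a lineage without it. Heavier inocula restore it through co-infection. A stock with normal titers can therefore suppress virus over tenfold less well.

1. Grow cultures at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. Harvest each when its own plaque titer peaks, since activity declines afterward.
2. Assay released particles by RT-qPCR, using a primer across the deletion junction to identify the interfering RNA. Measure essential segments 5 and 8 as references.
3. Calculate interfering copies divided by the mean reference copies. A falling ratio with concordant references suggests segment loss. Run replicates, because qPCR and plaque counts can vary by nearly half.
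4. Examine every segment by RT-PCR for new deletions. A clean gel cannot establish that each particle contains the interfering segment.
5. Test suppression in cells without PB2, including a challenge multiplicity of 0.01. This is the deciding measurement, and a heavy challenge such as 10 can make unequal stocks look alike. Count plaques on non-complementing cells, since hemagglutination includes defective progeny.
6. Adopt the condition with the best interference, supported by both RNA content and plaque titer. The heaviest inoculum may be rich in RNA yet less potent. Repeat the checks whenever seed or scale changes.

Start around 0.01, although 0.001 may do as well. The evidence rests on one construct and producer line, with loss inferred from bulk RNA, so confirm it for influenza B using independent preparations. This procedure does not transfer directly to helper-dependent stocks, and MDCK assays with trypsin largely miss interferon-mediated protection.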